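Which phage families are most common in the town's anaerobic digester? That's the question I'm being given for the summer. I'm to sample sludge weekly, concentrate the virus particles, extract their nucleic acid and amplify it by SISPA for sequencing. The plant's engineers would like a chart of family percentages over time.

Above all, I must keep some extract unamplified. I'll compare its ratio of a resident Microviridae phage to a dsDNA phage with the SISPA product's, using several short qPCR targets on each genome.

Choosing SISPA guarantees nothing. Enriched stool can come out near 90% Microviridae with it or with multiple displacement amplification, and agreement doesn't prove that share real. The stool evidence is slim and differs between labs, and sludge remains an open question.

A steady ratio means I examine my concentration steps next. A raised one means I chart unamplified measurements.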